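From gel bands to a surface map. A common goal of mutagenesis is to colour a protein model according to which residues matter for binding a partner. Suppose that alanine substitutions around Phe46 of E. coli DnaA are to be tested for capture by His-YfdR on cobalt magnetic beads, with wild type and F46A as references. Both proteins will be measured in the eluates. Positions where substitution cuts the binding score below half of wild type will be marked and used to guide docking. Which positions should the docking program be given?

The map depends chiefly on how the score is defined. It is tempting to use DnaA per recovered YfdR, but YfdR recovery is itself affected by binding. Wild-type DnaA enhances it, whereas an equal dose of the weakly binding F46A does not. The enhancement depends on the specific interaction, although its physical basis remains uncertain. Dividing by YfdR thus marks down the wild-type reference and makes F46A look less impaired, and other weak binders may be treated likewise.

Near a cutoff, this can change the answer. Purely for illustration, imagine a variant that yields 40% as much DnaA as wild type and two-thirds as much YfdR. Its ratio would be 60% of wild type, and its position would vanish from the map.

Build the scores as follows.

1. Use the same inputs throughout. A combination of 10 pmol of His-YfdR and 20 pmol of DnaA resolves the two references. Bind on ice in 20 mM imidazole and wash in 50 mM.

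2. Give every variant a companion tube without YfdR, and include YfdR without DnaA in every run.

3. Determine the amounts of both proteins from standard curves, using unsaturated bands and ideally three independent pull-downs.

4. Subtract the DnaA in each companion tube to obtain specific recovery. The score is the variant's specific recovery divided by that of wild type.

5. List YfdR recovery beside the scores, together with the YfdR-only value.

These scores describe recovery under the stated conditions. Whether they or the ratios lie closer to relative affinity is unsettled, so they should not be converted to binding energies. For a position on which the model hinges, confirm the direction of the defect by holding DnaA on biotinylated oriC DNA, where F46A also binds less YfdR. Then give the docking program the positions whose scores from step 4 fall below 0.5.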